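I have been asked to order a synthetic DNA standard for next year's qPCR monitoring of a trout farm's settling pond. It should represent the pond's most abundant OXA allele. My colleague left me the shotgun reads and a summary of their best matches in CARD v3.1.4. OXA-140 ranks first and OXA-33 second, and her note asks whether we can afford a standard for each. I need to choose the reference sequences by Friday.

I probably need just one standard. Both entries are truncated copies of OXA-4 in this release, so their ranking does not establish two genes. Ordering OXA-1 because it is the familiar family member would also ignore the evidence.

I will align both references against the entire family and merge them with whichever full-length allele contains them exactly, however few hits it received. Then I will assemble the pond reads and map them back to check the distinguishing positions. OXA-4 goes on the order only if the complete gene supports it.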